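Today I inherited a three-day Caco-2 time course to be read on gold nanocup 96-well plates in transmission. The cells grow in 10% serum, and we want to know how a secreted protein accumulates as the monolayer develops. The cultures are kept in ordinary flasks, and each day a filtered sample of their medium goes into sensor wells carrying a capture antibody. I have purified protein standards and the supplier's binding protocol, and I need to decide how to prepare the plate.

Caco-2 on nanocups makes me think about adhesion. When cells themselves are being sensed, only the material close to the gold counts, and bare gold with serum can give a weak response. In that case I would coat with 100 µg/mL polyethyleneimine and seed 20,000 cells per well rather than 10,000. I would also check the benefit against bare wells, because labs have had mixed results.

But these cells stay in their flasks. The sensor only meets filtered medium, and the antibody is what brings the protein within sensing range. There is no cell attachment to improve, and a positively charged film could attract serum proteins and raise the background.

I'll therefore follow the supplier's protocol. I'll block the antibody surface, record a buffer baseline, add samples or standards, wash, and read again in the same buffer. Standards will be diluted in unused culture medium, which will also serve as my blank. After subtracting that blank, I'll read each day's concentration from the standard curve, diluting any samples above its range.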